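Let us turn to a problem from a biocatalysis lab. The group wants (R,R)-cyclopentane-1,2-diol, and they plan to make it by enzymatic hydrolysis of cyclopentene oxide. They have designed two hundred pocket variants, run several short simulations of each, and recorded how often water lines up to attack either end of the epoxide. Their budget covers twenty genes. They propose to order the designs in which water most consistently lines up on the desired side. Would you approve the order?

Look at what is attached to the two epoxide carbons: just hydrogens and a short, saturated bridge. This is a small aliphatic substrate, and that settles how we should screen it.

Why do I check that first? Imagine a phenyl group on each carbon. In a classical simulation, water stops about 2.8 ångströms from its target, while the transition state lies near 2.4. Over that last stretch, a phenyl can run into a side chain, or stabilize one pathway because it happens to be turned the right way. Counts of near-attack conformations miss those effects, and we would have to compare the transition states by density functional theory.

Cyclopentene oxide has no such group, so yes, I would approve the order. For each design, subtract the unwanted poses from the wanted ones and divide by their sum. Make sure independent runs tell the same story, and be wary of designs that hardly ever reach a reactive pose. Then buy the best twenty and measure their products on a chiral column, as you would after any screen.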